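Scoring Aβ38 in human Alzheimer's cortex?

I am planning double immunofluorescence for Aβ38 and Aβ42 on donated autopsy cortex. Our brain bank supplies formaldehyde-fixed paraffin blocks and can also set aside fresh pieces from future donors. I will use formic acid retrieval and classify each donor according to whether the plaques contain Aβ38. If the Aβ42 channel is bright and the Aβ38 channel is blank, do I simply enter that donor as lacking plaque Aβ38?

Enter it as "not detected with this fixation." In NL-F knock-in mice, sparse evidence shows plaque Aβ38 appearing after Bouin's fluid but not paraformaldehyde, while Aβ42 stains with both. Whether human tissue behaves similarly is not established, so check. Have adjacent fresh pieces from each new donor immersed in your usual fixative and in Bouin's, then embed, retrieve, stain and image them identically. If the pairs agree across donors, keep your protocol. If they differ, report Aβ38 detection as fixative-dependent and compare donors only within one fixative.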